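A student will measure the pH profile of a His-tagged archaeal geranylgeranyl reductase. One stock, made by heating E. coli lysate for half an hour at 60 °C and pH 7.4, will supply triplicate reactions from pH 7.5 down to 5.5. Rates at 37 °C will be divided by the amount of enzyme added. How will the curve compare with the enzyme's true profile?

Model answer: A single measurement of the stock is being applied to several different environments. If the variable under study also changes how much protein stays dissolved, the curve mixes catalytic performance with enzyme loss, and replicates will simply repeat the error.

The stock is known to be soluble near the top of this range. At pH 5.5, the heat-enriched reductase largely precipitates, so the acidic end should read too low and the optimum may appear too close to neutral. The student could conclude that acid impairs catalysis when it has removed the catalyst. The supporting evidence is slight, the mechanism is unresolved, and losses at intermediate pH values are unknown.

The stock should instead come from unheated lysate, because metal-affinity-purified reductase remains soluble at pH 5.5. The student should elute it from cobalt resin at pH 7.4 and set each pH during reaction assembly, measuring it because the eluate also buffers. An aliquot incubated at each pH should then be centrifuged, and its pellet and supernatant compared by SDS-PAGE before rates are interpreted.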